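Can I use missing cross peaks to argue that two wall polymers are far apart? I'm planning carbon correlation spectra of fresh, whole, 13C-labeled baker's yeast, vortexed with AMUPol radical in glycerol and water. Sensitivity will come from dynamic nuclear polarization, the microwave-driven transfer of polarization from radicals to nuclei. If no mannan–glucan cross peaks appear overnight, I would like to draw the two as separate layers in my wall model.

An absent peak means little unless you had the sensitivity to see it, and adding radical doesn't guarantee that. With Aspergillus fumigatus mycelium that has been frozen and dialyzed, mixing produces no enhancement, while grinding in the radical solution produces around thirtyfold. Yeast might behave differently, but if it behaves alike, real contacts could vanish into the noise and look like separate layers.

Before the overnight run, collect two one-dimensional carbon cross-polarization spectra of the vortexed cells, identical except that the microwaves are on for one and off for the other. Divide on by off for the sugar peaks at 99–105 ppm, which contain no glycerol signal.

If the gain is ample, keep vortexing. If it is poor, try grinding a matched portion in radical solution for 10–15 minutes and repeat the pair. Since your question concerns architecture, also look for changed peak positions or widths in conventional spectra taken before and after grinding.

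Use the milder preparation that gives adequate gain, and interpret absences only in spectra where comparably weak, expected contacts are visible.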